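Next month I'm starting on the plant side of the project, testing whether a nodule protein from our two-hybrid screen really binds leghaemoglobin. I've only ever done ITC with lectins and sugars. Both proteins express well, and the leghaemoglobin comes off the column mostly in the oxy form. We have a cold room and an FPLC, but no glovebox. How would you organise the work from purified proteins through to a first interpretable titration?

I'd work with the oxy form in air, aiming to titrate within a day or two of purification. Leghaemoglobin binds oxygen very tightly, so you don't need a glovebox, but it does autoxidise.

Gel filter both proteins, then dialyse them together overnight in the cold against 50 mM phosphate, 100 mM NaCl, 0.1 mM EDTA, pH 7.5, omitting EDTA if the partner needs metals. Avoid DTT and dithionite, whose reactions with oxygen spoil baselines, and save the dialysate. Spin the samples and measure concentrations, calibrating leghaemoglobin by pyridine haemochrome. Look for peaks near 541 and 575 nm, with little ferric signal around 625.

Start with 20 µM partner in the cell and 200 µM leghaemoglobin in the syringe at 20 °C. On a small-cell instrument, use a discarded 0.4 µL injection, then eighteen of 2 µL, 150 seconds apart. Run leghaemoglobin into dialysate as the blank, and rescan the recovered mixture for oxidation. Unlike sugars, protein titrants can aggregate, so watch for changing blank heats.

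You want saturable heats and sensible stoichiometry, repeated with a second preparation. If the trace resembles the blank, try 10 °C, since binding enthalpy can pass through zero, then triple both concentrations. If oxidation interferes, use the more stable CO form. Before abandoning the hit, test ferric leghaemoglobin and try analytical gel filtration, watching for earlier elution at 410 nm.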